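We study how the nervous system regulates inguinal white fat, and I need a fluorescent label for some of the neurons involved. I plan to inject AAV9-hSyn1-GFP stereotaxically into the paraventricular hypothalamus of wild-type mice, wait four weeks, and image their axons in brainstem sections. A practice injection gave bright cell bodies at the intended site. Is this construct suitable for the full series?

Keep your construct and confirm injection placement in every brain. The concern with hSyn1 arises when systemic AAV9 is used to label axons inside inguinal fat, where tyrosine hydroxylase-positive and CGRP-positive fibres can be missed and EF1α is preferable. Reports on that are mixed, so such work needs its own co-staining check.

You are injecting directly into the brain and imaging central projections, where hSyn1 works reliably. Use a small, consistent volume, exclude misplaced injections, and image the brainstem as planned.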